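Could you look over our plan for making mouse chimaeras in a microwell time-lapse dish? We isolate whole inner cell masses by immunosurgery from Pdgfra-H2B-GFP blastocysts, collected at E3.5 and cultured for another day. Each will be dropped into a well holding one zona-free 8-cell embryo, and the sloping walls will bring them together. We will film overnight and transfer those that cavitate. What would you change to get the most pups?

That extra day means each inner cell mass has an endoderm face and an epiblast face, and your wells will pair them at random. Endoderm left outward stays where trophectoderm belongs. Such embryos cavitate and can implant, but fail before term, so selecting for cavitation will not exclude them.

Assemble the pairs before loading. Under fluorescence, in M2 with 300 µg/ml phytohaemagglutinin, turn the GFP-positive endoderm against the blastomeres, with the epiblast pointing away, and nudge until they stick. Rinse, load into KSOM, and confirm that nothing has rolled before filming.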